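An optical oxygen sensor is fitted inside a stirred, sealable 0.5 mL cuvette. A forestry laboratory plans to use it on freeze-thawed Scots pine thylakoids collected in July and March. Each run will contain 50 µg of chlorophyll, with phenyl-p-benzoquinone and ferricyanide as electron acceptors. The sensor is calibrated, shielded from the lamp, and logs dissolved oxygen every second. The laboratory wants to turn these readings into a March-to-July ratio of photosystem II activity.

Start with the oxygen balance. For concentration C and volume V,

dC/dt = (P − U)/V + d,

where P is production by photosystem II, U is light-driven uptake, and d is drift. This balance describes the liquid, so it holds for an optical sensor just as for a Clark electrode.

A dark baseline measures d. It cannot measure U, which begins with illumination. The corrected slope s therefore satisfies sV = P − U, and the apparent seasonal ratio is

(P_March − U_March)/(P_July − U_July).

This gives the desired ratio if uptake is negligible. In air-saturated pine samples it is substantial, even with both acceptors, and cold acclimation raises it while P falls. July traces may bend downward within a minute, and the March numerator can be negative. Because U differs between seasons, no common correction will work.

However, uptake requires oxygen. As C approaches zero, U does too, whereas water oxidation needs no oxygen. The procedure follows from this.

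1. Add buffer containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, close the cuvette, and bubble nitrogen through a needle until the reading is zero.
2. Add thylakoids in darkness. They bring oxygen with them, so keep bubbling until zero returns, typically about ten seconds.
3. Stop the gas, seal without bubbles, and promptly illuminate for 60 seconds. Treat every sample identically.
4. Fit an early linear window, because accumulating oxygen can revive U.
5. Calculate s (nmol/mL/min) × V (mL) × 60 ÷ chlorophyll (µg), which gives µmol O₂ per mg chlorophyll per hour.
6. Divide the March rate by the July rate, and report the 60-second yields too. Treat rates and yields as net values.

The supporting evidence is limited to a little work on Scots pine, so run matched aliquots in air. Lower or reversed traces there indicate that U matters in your preparation.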